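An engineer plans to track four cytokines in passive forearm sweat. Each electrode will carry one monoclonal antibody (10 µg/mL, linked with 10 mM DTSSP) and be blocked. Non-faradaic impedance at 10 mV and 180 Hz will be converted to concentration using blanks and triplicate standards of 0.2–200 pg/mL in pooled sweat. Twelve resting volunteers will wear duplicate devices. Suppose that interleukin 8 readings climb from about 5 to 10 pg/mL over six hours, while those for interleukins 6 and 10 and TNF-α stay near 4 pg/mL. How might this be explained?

Only one of four similarly prepared electrodes changes. This matters because non-faradaic impedance responds to anything that alters the electrode interface, so other sweat components could be misread as cytokine. However, protein fouling or changes in salt and pH should affect all four, since they share the linker, antibody loading, blocking and sweat. Three stay flat, at levels well above the lowest standard. Evaporation would likewise concentrate all four cytokines.

An interferent would therefore have to bind the interleukin 8 antibody selectively and also increase over six hours. Nothing here suggests that, and blocking and calibration in pooled sweat already allow for much of the ordinary background.

The most likely explanation is that interleukin 8 really has roughly doubled in the sweat beneath the device. Keratinocytes and sweat gland cells make this chemokine, and hours of occlusion or mild rubbing could increase its release or let it accumulate. In resting volunteers with the other three cytokines steady, a local skin source fits better than systemic inflammation.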